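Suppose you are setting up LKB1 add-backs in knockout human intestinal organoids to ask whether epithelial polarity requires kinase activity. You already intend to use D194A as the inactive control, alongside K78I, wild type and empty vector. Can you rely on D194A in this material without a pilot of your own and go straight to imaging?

No. The known contrast between these alleles concerns transcription, and your conclusion needs an allele shown to be inactive in your organoids.

1. Match LKB1 protein levels, because poor expression can mimic lost function.
2. Blot phospho-SIK beside wild-type lysate diluted into knockout lysate to gauge sensitivity. Resolve any D194A signal above empty vector first.
3. Treat K78I as partly active, since it reportedly keeps about 10% activity.
4. If D194A fails to rescue, check localization and partner binding before blaming lost catalysis.
5. If wild type and both mutants restore polarity, report support for kinase independence.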